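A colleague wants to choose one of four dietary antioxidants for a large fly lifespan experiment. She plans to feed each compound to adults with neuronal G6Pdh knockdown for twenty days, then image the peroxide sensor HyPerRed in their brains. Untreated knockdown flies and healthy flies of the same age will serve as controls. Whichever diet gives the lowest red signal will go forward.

This ranking could reward the least useful diet. Anecdotal evidence suggests that HyPerRed goes dark in older neurons with this kind of knockdown, while healthy controls fade less. An ineffective compound could leave brains dark and win. Dividing by GFP would not settle the matter, because sick neurons may hold less of both proteins.

She should first image a few twenty-day brains from every genotype and diet beside sensorless brains, keeping the settings fixed. Each sensor-bearing group must exceed that background, brighten with oxidant and dim on reversal. The first recipe to try is 600 µM H2O2 followed by 10 mM pyruvate, which works in digitonin-permeabilized larval eye discs.

She should also save flies from each diet for 4-hydroxynonenal staining (1:100), divided by N-cadherin staining (1:10) in the mushroom body calyx. G6Pdh knockdown raises this lipid oxidation signal at twenty days.

If all groups pass, she can rank the diets as planned. Otherwise, she should mark the failed groups unmeasurable and choose her compound from earlier imaging and the late stain.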